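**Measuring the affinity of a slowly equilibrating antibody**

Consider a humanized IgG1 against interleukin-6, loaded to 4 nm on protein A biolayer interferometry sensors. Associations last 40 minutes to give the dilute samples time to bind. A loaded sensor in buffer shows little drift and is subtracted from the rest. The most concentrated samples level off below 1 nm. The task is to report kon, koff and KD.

First establish whether the level portion is equilibrium. For some antibodies, binding antigen hastens release from protein A. A sensor in buffer reports only the departure of free antibody, so neither subtracting it nor dividing by its remaining fraction removes the extra loss. The curve rises, pauses while binding and shedding balance, and eventually falls. Losing just a tenth of this load would erase 0.4 nm, a large share of the antigen response.

1. Load sensors equally and place them in the highest interleukin-6 concentration, an unrelated protein, and buffer. Include an unrelated antibody dipped in interleukin-6.
2. Record far beyond the plateau, for up to two hours. This step matters most, because stopping on the flat part hides the fall. With Fc receptor capture, five to ten minutes can be enough.
3. Examine the unsubtracted traces. A decline steeper than the reference, confined to the matching pair, signals induced release. Sinking beneath the reference is strong evidence, although remaining above it does not clear the antibody.
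4. If you find release, determine the constants with antibody coupled covalently to amine-reactive sensors. Brief, dilute associations lessen the distortion but may never reach equilibrium.
5. Before accepting any long capture run, check that covalent coupling yields the same shapes and constants. Unaffected pairs can keep ordinary referencing.

Where affected data must be modelled, approximate the subtracted signal as

S(t) = α[Rm − L(1 − exp(−kloss·t)) + D(t)], with α = 1 − exp(−(kon·C + koff)t).

Here C is antigen concentration, Rm the loss-free amplitude, L the loading signal, kloss the complex's release rate, and D the reference's decline. Fix koff at its covalent value. The fit is sensitive to initial guesses and suits comparisons only.

The evidence is narrow, and both prevalence and mechanism remain unsettled. Antibodies with identical constant regions can differ, so test each antibody–antigen pair.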